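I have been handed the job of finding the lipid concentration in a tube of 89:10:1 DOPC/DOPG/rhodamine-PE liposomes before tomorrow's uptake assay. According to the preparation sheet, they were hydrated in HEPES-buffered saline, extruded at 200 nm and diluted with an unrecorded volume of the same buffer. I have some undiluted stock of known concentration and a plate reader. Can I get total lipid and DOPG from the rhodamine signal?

The detail that matters is that only dilution separates my sample from its standard. Dye calibration misleads after fusion in fluorinated-oil droplets and release, which retain DOPG preferentially and can make its estimate about threefold too low. These liposomes stayed in buffer throughout, so their dye-to-lipid ratio still matches the stock.

I will make a dilution series of the stock in that buffer, subtract the blank, and read my sample within the linear range. That gives total lipid, and I will take 10% of it as DOPG, with no correction.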